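A rat that ignores every filament pressed against its chin is easily recorded as insensitive. However, filament sets intended for paws may end at 15 g, while a feeding rat's chin often responds only above that. Any test that stops short of its subject's threshold turns reduced sensitivity into apparent absence.

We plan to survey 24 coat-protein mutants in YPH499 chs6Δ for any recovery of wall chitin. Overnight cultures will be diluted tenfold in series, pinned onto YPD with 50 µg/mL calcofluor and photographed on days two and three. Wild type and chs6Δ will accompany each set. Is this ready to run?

These controls establish only the extremes, leaving small responses free to fall below detection. Our plate is the paw set, and partial suppressors are the chins: they can look fully resistant and be lost. Stronger filaments solve the rat's problem, but 100 µg/mL dye on YPD can inhibit trafficking mutants lacking extra chitin. Change the medium first.

1. Make synthetic complete agar, on which cells reportedly produce more chitin.
2. After sterilising and cooling 900 mL, add 100 mL of sterile 0.7 M potassium phosphate, pH 7.0, to prevent dye precipitation.
3. Add calcofluor to 50 µg/mL, and pour dye-free partners.
4. Check that chs6Δ apl6Δ is inhibited and chs6Δ apl1Δ is spared.
5. Run the survey, confirming candidates by chitin assay.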